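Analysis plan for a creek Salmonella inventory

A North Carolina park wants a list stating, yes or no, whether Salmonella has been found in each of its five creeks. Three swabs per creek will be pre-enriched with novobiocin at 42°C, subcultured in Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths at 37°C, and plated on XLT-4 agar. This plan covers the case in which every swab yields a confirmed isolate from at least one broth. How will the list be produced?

The list will rest on the ordinary broth results. In southeastern US creek swabs cultured at these temperatures with novobiocin, RV and TT both miss some Salmonella, and accepting double negatives can lose around a fifth of positives or more. Such negatives call for streaking the pre-enrichment directly onto XLT-4. In the case covered here, however, no swab is negative in both broths, and the park needs only presence. An additional isolate could not alter any entry.

The work will proceed at biosafety level 2 as follows.

1. Each swab will be shaken for 20–24 hours at 42°C in 100 mL buffered peptone water containing 40 mg/L novobiocin.
2. From that culture, 0.1 mL will go into 10 mL RV and 1 mL into 10 mL TT. Both will be held at 37°C for 20–24 hours.
3. Each broth will be streaked onto XLT-4, and the plates will be read after 24–48 hours at 37°C.
4. Suspect colonies will be purified and tested for agglutination with Salmonella antiserum. PCR or mass spectrometry will settle equivocal reactions.
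5. The record for each swab will give its creek, its collection date, and the broth or broths that produced the isolate.
6. A swab will be scored positive on one confirmed isolate, and a creek on one positive swab.

Disagreement between the broths will need no follow-up, because a confirmed isolate from one stands regardless of an empty plate from the other. The entries will describe presence on the collection dates, which is all that the park has requested.

Once the isolates are confirmed, the remaining enrichment cultures will be autoclaved as usual, and all five creeks will be listed as positive.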